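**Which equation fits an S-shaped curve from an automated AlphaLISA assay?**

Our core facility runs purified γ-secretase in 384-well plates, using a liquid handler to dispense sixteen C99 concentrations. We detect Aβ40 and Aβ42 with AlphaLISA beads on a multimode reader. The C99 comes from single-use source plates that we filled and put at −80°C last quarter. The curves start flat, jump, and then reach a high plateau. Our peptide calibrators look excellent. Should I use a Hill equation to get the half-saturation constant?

**Best answer:** First find out whether that shape survives with C99 used straight after purification. Frozen substrate can give lags, jumps and scatter at the bottom of a titration while working well at the top, particularly after more than a week of storage.

Like AlphaScreen, AlphaLISA lights up when two beads are held close together. An Aβ aggregate can bring them together through separate molecules, inflating the reading most where there is little product. Your calibrators would miss this, and a Hill fit could turn it into apparent cooperativity.

1. Book the robot for purification day. Elute, neutralize and quantify the C99, then dispense immediately, with all comparisons in the same run. This is the change that matters most.
2. Have the enzyme ready to assay at 0.25% CHAPSO. If you ever substitute membranes, solubilize them in fresh 1% CHAPSO, dilute, and preincubate for two to three hours at 37°C.
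3. Pick an endpoint from a time course, allowing for startup lags of around 10 minutes for Aβ40 and 30 for Aβ42. Avoid leaving finished plates queued.
4. Bring C99 under 5 nM for detection and match it in the calibrators, since it competes for the N-terminal antibody. If Aβ drops below your kit's linear range, dilute less and rematch.
5. Have the robot serially dilute real reactions from the flat region and the jump. A fourfold dilution should report a quarter of the concentration, within replicate error. If no range behaves proportionally, make new C99. Extra wells will only repeat the bias.
6. Fit passing data to v = Vmax[S]/(Km + [S]), giving each peptide its own apparent Km. Revisit cooperativity only if the shape persists.

The evidence for the storage effect is qualitative and from a single lab, with aggregation inferred. Step 5 lets you check your own source plates.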